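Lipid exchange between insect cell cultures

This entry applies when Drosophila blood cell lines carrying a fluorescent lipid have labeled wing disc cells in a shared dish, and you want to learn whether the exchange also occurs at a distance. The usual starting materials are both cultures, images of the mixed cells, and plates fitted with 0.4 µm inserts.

Pores that stop cells may also stop large lipid carriers, making inserts alone inconclusive when negative.

1. Alongside inserts, condition dye-free medium with labeled, washed donors for 24 hours to collect what they release.
2. Spin at 300 × g for five minutes and confirm donors are gone, which excludes contact.
3. Apply it fresh and unfiltered, including floating lipid, to preserve large particles.
4. Image both formats at 6 and 24 hours. Uptake only from medium indicates transfer without contact. It also suggests large carriers, which need confirming by isolation and imaging.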